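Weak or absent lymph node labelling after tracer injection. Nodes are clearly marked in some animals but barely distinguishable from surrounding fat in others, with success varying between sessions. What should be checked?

Check injection placement and leakage first. A good injection leaves a persistent bleb, whereas a deep or leaking one leaves little depot. Inject shallowly and slowly with a 30G or finer needle, and pause ten seconds before withdrawing.

If blebs are good but vessels stay empty, suspect slow lymph flow from cooling or deep anaesthesia. Keep animals at 37°C, massage the site gently and standardise the time to harvest.

If whole sessions fail despite this, check the tracer concentration, resuspend particulate tracers before each draw and compare against a fresh batch. If you use ink in the mouse intestinal subserosa, check the type too. India ink can stay put without draining, so try Chinese calligraphy ink and stick to a brand that drains.

Record bleb quality, temperature and timing for each animal to separate these causes. As a positive control, 10 to 20 µl of 1% Evans blue in an anaesthetised mouse's hind footpad should mark the popliteal node within fifteen minutes.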